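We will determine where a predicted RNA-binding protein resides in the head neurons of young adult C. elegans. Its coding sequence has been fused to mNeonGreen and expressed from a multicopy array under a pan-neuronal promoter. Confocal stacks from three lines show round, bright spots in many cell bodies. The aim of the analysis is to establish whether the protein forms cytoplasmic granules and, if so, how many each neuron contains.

Although monomeric in vitro, mNeonGreen alone can form largely immobile foci in worm neuronal cell bodies, prominently when overexpressed and faintly at single copy. Reducing expression or switching termini could therefore preserve an artefact. We will image unfused mNeonGreen, matching promoter, expression, neurons and age, and rebuild the fusion with monomeric EYFP (A206K), which stays diffuse alone. Evidence for this artefact is limited, so these controls will decide. Spots will count as granules only if they are absent from the tag-only control, survive the swap at near-native expression and match a granule marker.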